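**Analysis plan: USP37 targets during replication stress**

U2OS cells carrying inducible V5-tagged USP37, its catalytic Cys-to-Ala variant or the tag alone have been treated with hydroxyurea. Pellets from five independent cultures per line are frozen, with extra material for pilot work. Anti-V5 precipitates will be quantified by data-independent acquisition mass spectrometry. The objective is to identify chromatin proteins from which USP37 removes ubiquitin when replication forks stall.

**Rationale.** Wild type versus tag will be a discovery comparison in its own right. We will not require enrichment in the variant over wild type, because an alanine mutant may become occupied by free ubiquitin and lose substrates. This mechanism is inferred from qualitative evidence on a different enzyme. Wild type can also miss transient partners, so both baits will be analysed.

**Extraction.** Lysis buffer will contain 0.5% NP-40 and 20 mM N-ethylmaleimide. Low-salt Benzonase digestion will precede extraction and washing at 300 mM NaCl.

**Bait assessment.** Pilot precipitates will be immunoblotted for ubiquitin on gels retaining 8–17 kDa species. Intense variant-specific mono- or di-ubiquitin will be recorded as suspected plugging, and a high-molecular-weight smear as compatible with trapping. Work will proceed with wild type if the trap fails.

**Candidate definition.** Each bait will be contrasted with the tag control. The candidate set will comprise all proteins reaching twofold enrichment at a 5% false discovery rate in at least one contrast. No missing-value filter will demand detection with the variant.

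**Classification.** Each candidate will receive the score log2[(candidate/bait in variant)/(candidate/bait in wild type)]. Scores above zero will suggest trapping, and scores below zero will suggest dependence on an intact or unoccupied active site. No score, including zero, will disqualify a protein. Consistent wild-type-only binders will form their own class, to be validated first if plugging is suspected.

**Binding.** Reciprocal and endogenous immunoprecipitations will follow, with ethidium bromide added to test whether DNA bridges the interaction.

**Catalysis.** Candidates will be isolated from cells stimulated to ubiquitylate them, washed in 1 M NaCl, exposed to recombinant USP37 or tag alone, and blotted for ubiquitin. Knockout data will count only as supporting evidence, since deletion could also impair chromatin retention or another prerequisite for ubiquitylation.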